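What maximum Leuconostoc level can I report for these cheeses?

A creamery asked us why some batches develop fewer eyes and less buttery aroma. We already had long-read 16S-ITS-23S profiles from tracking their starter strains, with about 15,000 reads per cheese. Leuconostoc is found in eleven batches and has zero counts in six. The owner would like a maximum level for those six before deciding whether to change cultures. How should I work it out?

Retest the DNA from those six cheeses with different primers before giving the owner a number. Choose short-read 16S sequencing, or combine a Leuconostoc qPCR with one for all bacteria. Include extraction blanks and material known to contain the genus.

If Leuconostoc comes up clearly above the blanks, your original profile missed it. If it stays undetected, the maximum you can report is the validated detection limit of the new assay, stated as a percentage of 16S copies.

The tempting shortcut is 3/15,000, or 0.02%. However, the approximate 95% bound is 3/(N × r), with N reads and a recovery of r relative to the other bacteria. You have not measured r, and it can be almost zero. A genus can account for a tenth of a community and leave no trace in these long amplicons, even while appearing in other batches. Multiplying the shortcut by five or ten would not protect you.

Two further checks help locate any loss. Classify the reads as they stood before length selection and denoising, paying attention to unassigned variants and relatives such as Weissella. Finding nothing there does not rule out a PCR failure. Also send a mock community, ideally built from the creamery's isolates, through the complete procedure and confirm that each member is recovered. That validates those isolates alone. Results differ between laboratories and the evidence is sparse, so these checks are how you learn whether your kit has the problem.

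If retesting is out of reach, leave out the maximum and say: "Six batches yielded no Leuconostoc among approximately 15,000 16S-ITS-23S reads each. The test can miss plentiful bacteria, so the genus may still be abundant." Describe it as present in at least eleven batches, and note that the others may look less diverse than they are. You can still track the starter variants you did detect.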